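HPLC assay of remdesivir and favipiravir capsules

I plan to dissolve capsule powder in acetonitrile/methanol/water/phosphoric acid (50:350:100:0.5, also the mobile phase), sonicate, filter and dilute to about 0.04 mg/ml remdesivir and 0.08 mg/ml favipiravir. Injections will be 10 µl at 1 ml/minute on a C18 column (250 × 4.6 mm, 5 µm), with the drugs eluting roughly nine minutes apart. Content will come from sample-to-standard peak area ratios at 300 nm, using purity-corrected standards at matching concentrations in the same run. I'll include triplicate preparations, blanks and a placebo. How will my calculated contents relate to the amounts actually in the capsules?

Your calculated contents should closely match the amounts actually in the capsules for both drugs, typically to within roughly 2% for a well-run assay of this kind.

Each drug is compared with its own standard, at a matching concentration and under the same conditions. Peak area is proportional to the amount injected, so the sample-to-standard area ratio gives the concentration ratio directly. Correcting for standard purity then puts the result on a true mass basis.

The wavelength might give you pause, because 300 nm lies on the tail of remdesivir's absorption, while favipiravir absorbs strongly there. The remdesivir peak will therefore be much smaller. However, its weaker response applies equally to sample and standard and cancels in the ratio. It would matter only if the peak approached the baseline noise or overlapped something else. You are injecting about 0.4 µg, which should give an adequately measurable peak on an ordinary UV detector, and a nine-minute separation keeps it well clear of favipiravir. Your blanks and placebo will show whether anything from the solvent or excipients elutes at either position.

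The preparation is also suitable. The solvent is about 80% organic, mostly methanol, and should dissolve both drugs readily with sonication, while filtration removes insoluble excipients. Injecting in the mobile phase avoids peak distortion from a solvent mismatch, and the triplicate preparations will show the scatter from weighing, extraction and dilution.

For each drug, multiply the area ratio by the purity-corrected standard concentration, the extraction volume and the dilution factor to obtain the mass in the powder you weighed. Then multiply by the average capsule fill mass divided by the mass of powder taken. The result is the average content in milligrams per capsule, which you can compare directly with the label claim.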